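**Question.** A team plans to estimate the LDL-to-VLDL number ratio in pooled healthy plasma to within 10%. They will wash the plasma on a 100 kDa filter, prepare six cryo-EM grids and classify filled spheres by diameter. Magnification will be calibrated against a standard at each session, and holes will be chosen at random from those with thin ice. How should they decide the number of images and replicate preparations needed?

**Model answer.** A scale error could put particles in the wrong class, but calibration at every session takes care of that.

A sample-size calculation also assumes that both classes have a comparable chance of being seen. That assumption fails when objects of unequal size are imaged through a dense suspension. The surrounding molecules are superimposed on them, and the smaller objects merge into the resulting texture. Repetition reduces random scatter while preserving this bias.

Here the texture comes from retained immunoglobulins, fibrinogen and residual albumin. LDL, at 18–25 nm, is obscured, whereas VLDL, at roughly 30–80 nm, is still discernible. The ratio will come out too low, and agreement among six grids could lend it false authority. No correction factor is available, because the fraction missed is unknown.

No number of images will therefore deliver this estimate. Even after washing, a good grid of 100 kDa retentate shows VLDL and occasional small vesicles, with only putative LDL. Substituting a 35 nm size exclusion column would clear the background but deplete LDL, again lowering the ratio. Grid counts are not plasma concentrations in any case, since particles can stick to carbon.

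The team should obtain the ratio by NMR, setting replicates from that assay's variability. They can keep the filtered grids for detecting VLDL, with image numbers based on pilot VLDL counts. If they also want LDL images, they should pilot a separate isolation by density ultracentrifugation.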